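Boronate chromatography measures how much of a protein carries attached sugar, by retaining that fraction on a column. For acidic proteins, the usual high-salt buffer can retain unmodified molecules as well, possibly by masking charges that would keep them off. More generally, an apparent property of a protein may be produced by whatever surrounds it in bulk.

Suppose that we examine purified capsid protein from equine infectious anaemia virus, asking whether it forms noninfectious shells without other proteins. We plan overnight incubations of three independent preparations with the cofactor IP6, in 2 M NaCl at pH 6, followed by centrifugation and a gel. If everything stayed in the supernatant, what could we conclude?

All three replicates share one dominant solute, whose small chemical preferences are multiplied by its concentration. As on the column, salt could be setting the result, here by lowering the signal. We could conclude only that this buffer fails, and a search for a missing partner might be wasted.

Reducing salt helps the column, but capsid proteins may need a different anion. That of HIV-2 can fail throughout 0.5–3 M NaCl, despite IP6, and still assemble within minutes in 1 M glutamate. This is unexplained, inconsistent between laboratories and only a suspicion for the horse virus protein, so check it:

1. Prepare parallel mixtures with 1 M NaCl and 1 M sodium glutamate, each with 1 mM IP6.
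2. Buffer with 50 mM HEPES at pH 7.0, which gives HIV-2 cones and tubes where acid gives mainly spheres.
3. Add protein last, to 200 µM, and incubate for an hour at 37 °C.
4. Inspect a sample by electron microscopy, and pellet the rest at 16,000 × g for ten minutes.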